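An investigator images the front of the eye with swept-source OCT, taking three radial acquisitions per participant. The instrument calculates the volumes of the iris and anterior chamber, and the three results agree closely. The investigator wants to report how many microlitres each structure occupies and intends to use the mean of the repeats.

Write each iris reading as true volume − omitted tissue + noise. Averaging reduces only the last term. The omission recurs because the same pigment hides the root each time, and the same pupil edge blends into the lens. Close agreement therefore cannot establish accuracy.

For N equally spaced full-width slices, V ≈ (π/N) Σ(A × r), summing area times centroid radius over all 2N half-slices. A patch of area a missed all the way around thus removes 2πra. At a radius of 5.5 mm, just 0.1 mm² amounts to about 3.5 µL, approaching a tenth of an iris. The much larger chamber is typically overstated by only about 1%.

To remove the omission term, edit every slice. Carry the iris to the ciliary body junction, the pupil margin and the back of its pigment epithelium. Reposition the angle apex and lens surface, obtain a second opinion, and sum again.

Without images, add 3-3.5 µL as a labelled estimate and test 0-8 µL. That allowance has narrow support, so other software or populations need their own hand-corrected subset.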